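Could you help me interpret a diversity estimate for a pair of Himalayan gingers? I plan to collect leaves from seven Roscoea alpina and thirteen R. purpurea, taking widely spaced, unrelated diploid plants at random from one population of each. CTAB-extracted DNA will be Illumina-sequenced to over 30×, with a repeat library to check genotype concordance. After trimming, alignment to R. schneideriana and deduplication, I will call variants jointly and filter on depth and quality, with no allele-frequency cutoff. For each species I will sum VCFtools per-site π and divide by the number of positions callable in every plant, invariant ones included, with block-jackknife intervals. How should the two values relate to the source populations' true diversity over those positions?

Both values should be close to unbiased estimates of nucleotide diversity in their source populations over those positions, and you can compare them directly. The R. alpina estimate will tend to be less precise, other things being equal.

You might wonder whether seven plants against thirteen could create a difference by itself. It would if you compared raw counts of variable sites, because larger samples find more rare alleles. However, π is the average difference between pairs of sampled chromosomes, and sampling more pairs does not change that expected average. VCFtools compares distinct chromosome copies, which builds in the finite-sample correction for your 14 and 26 copies.

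Selfing adds a small qualification, because the two copies within a plant are then unusually alike. Those pairs make up only 1 in 13 of the comparisons for seven plants and 1 in 25 for thirteen. Even complete homozygosity would therefore lower the estimates by only about 8% and 4%, and partial selfing by less, which could not produce a substantial species difference.

The rest of the calculation is sound. Including invariant callable positions gives the correct denominator, with the numerator summed over that same set. Requiring a call in every plant stops missing genotypes from being counted as invariant sequence, and omitting a frequency cutoff keeps the contribution of rare alleles. At over 30×, heterozygotes should be called reliably, and your repeat library will show how much genotyping error remains.

Report each value as π per callable site for the sampled population, with its jackknife interval, using blocks longer than the range of linkage disequilibrium. If the same positions are used for both species, jackknife the difference over the same blocks. A clear gap can then be read as a real difference in diversity between these two populations.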